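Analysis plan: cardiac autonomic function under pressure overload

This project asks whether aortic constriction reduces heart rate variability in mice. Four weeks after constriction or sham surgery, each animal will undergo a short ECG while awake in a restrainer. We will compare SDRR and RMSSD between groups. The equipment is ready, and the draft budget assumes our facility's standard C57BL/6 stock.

These indices arise from autonomic modulation of the heartbeat, which reflects strain and restraint as well as disease. Restrained C57BL/6 mice retain too little variability for even infarction to lower it much. C57BL/6 × 129/Sv F1 hybrids have three to four times more, falling around 60–80% with infarction, which about half survive. We will therefore record both backgrounds in our restrainer before ordering, and adopt hybrids if their baseline is severalfold greater. Reports conflict and may not extend to constriction, so investigators must check effect size and mortality in a pilot before fixing numbers.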